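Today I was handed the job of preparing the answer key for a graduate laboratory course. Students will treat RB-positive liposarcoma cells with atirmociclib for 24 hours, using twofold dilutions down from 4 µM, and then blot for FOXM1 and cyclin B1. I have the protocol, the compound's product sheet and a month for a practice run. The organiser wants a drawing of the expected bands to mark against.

A quick drawing of ever-fainter bands could penalise students whose last lane is correctly darker. Both proteins are abundant in G2/M, so I need to ask where the cells will stop at each dose.

I'll get Ki values for all the CDKs and scale them using IC50 = Ki × (1 + [ATP]/Km). Serum binding adds uncertainty, but a few hundredfold preference over CDK2 and CDK1 may not hold at 4 µM. My draft will therefore show strong vehicle bands, weak middle bands from G1 arrest and intermediate bands at the top.

I can't promise that both proteins rebound in these cells, and the off-target explanation is only correlative. In the practice run I'll replicate the series, locate each minimum and measure DNA content, phospho-RB and growth. More G2/M cells without renewed growth would support my reading, while regrowth would suggest escape or drug loss. I'll also borrow an RB-deficient line and a more selective inhibitor. If 4 µM acts without RB, the key must not attribute that lane to CDK4 alone.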